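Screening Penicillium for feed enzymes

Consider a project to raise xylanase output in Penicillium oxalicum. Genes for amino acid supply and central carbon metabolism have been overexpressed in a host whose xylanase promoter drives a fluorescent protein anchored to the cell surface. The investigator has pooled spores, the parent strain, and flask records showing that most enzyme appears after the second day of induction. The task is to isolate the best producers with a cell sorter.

Fluorescence distinguishes clones only when the process altered in them affects output. Metabolism probably becomes limiting during heavy secretion, so conveniently small germlings may all look alike. Induce for about three days instead, digest the mycelium in osmotically stabilized buffer, and filter. The resulting protoplasts can retain usable signal despite losing their walls. Keep them in 1 M sorbitol and sort those brighter than identically treated parent cells, expecting roughly a third to survive. Support is thin and comes from Trichoderma, so verify the signal after digestion and confirm xylanase secretion in flasks.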